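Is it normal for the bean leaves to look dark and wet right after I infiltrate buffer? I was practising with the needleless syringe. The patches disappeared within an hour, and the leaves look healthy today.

Yes, that's completely normal. The buffer fills the air spaces inside the leaf, so the tissue scatters less light and looks dark and wet until the liquid is absorbed or evaporates. Patches that clear within an hour and leave healthy tissue mean your technique is working.

When you move on to real samples, outline each patch with a soft marker straight away, because you won't be able to find the edges once it fades.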